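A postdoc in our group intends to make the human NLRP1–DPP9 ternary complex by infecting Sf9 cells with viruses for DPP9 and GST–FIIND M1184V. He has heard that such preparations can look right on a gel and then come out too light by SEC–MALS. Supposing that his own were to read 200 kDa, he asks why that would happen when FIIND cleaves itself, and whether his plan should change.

His plan should change, because this coexpression runs short of free UPA. The ternary complex contains DPP9, one complete FIIND made of ZU5 and UPA, and a further UPA on its own. Self-cleavage looks as though it should provide that last piece. Yet cleavable M1184V gives essentially bare DPP9 dimer by SEC–MALS, just as uncleavable FIIND does, even though DPP9 pulls down and coelutes with it. Expressing UPA separately gives a complex that survives the measurement.

Why cleavage supplies too little is unsettled. Cleaved FIIND travels as a single particle, so ZU5 may grip its UPA too firmly. Alternatively, UPA may be released and then degraded. As for the misleading gel, monomeric FIIND alone binds DPP9 with a Kd of a few micromolar and exchanges rapidly. That weak pair probably separates during the analytical run.

He can fix the preparation without resolving the mechanism.

1. He should add a virus for SUMO–UPA, with SUMO attached directly to residue 1213. The cells' own proteases will remove SUMO and uncover the native N-terminus.
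2. He should coexpress it with DPP9 and TEV-cleavable GST–FIIND, residues 1064–1376. M1184V remains the better choice, since it is almost entirely monomeric, whereas wild-type oligomers coelute with DPP9.
3. He should capture on glutathione resin, cleave with TEV and run preparative gel filtration.
4. He should reinject 50 µl of the complex fractions at 0.5–1.0 mg/ml onto Superose 6 for SEC–MALS. The target is a double peak with a leading part near 250 kDa, which fits one FIIND and one UPA per DPP9 dimer.
5. Since labs do not all get the same result, he should weigh a small preparation made to his original plan alongside it.

Unless that control also contains the heavier species, with its composition confirmed, he should use all three viruses for every production batch.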